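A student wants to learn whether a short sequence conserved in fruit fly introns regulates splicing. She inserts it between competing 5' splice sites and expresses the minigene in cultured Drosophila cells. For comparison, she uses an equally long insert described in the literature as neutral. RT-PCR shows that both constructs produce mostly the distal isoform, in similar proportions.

Question 1. Why can she not conclude that her sequence does nothing?

She has shown only that two inserts behave alike. A control selected for lacking exonic enhancers and silencers can contain an intronic regulator, so both might inhibit the intron-proximal site. Her candidate's activity remains an open question.

Question 2. How should she obtain a trustworthy zero point?

She should examine six to nine unrelated inserts of matching length, including junctions, for exonic motifs and all variants of conserved intronic motifs. After triplicate transfections, she calculates distal / (distal + proximal). Controls whose motifs correctly predict a shift are reported as reclassified, and the rest are averaged, with unexplained outliers shown. She tests her candidate against that average at p below 0.01, then against the most suppressive control left.

Question 3. Why would one carefully screened replacement be insufficient?

Some sequences change splicing without any known motif, and mammalian catalogs may fit flies poorly. Repeating one insert reveals only precision. Different inserts reveal how much the baseline varies in her own cells, which is the yardstick for her candidate's effect.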